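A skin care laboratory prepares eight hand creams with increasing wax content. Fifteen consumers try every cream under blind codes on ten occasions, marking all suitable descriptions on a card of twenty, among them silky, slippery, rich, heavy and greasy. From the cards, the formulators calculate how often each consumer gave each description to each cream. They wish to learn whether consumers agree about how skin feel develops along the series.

Picture each consumer's creams as eight points in a space with one axis per description. The coordinates are that consumer's selection proportions. Adding wax might move one person's points from silky toward rich, and another's from slippery toward heavy. The two arrangements can have the same shape while lying along different axes.

Correlating descriptions compares coordinates axis by axis, so it misses this likeness. Removing baselines merely slides each arrangement to the origin without turning it, and the axes still fail to match.

Shape, however, is determined by the distances between points, regardless of orientation. By Pythagoras, the distance between two creams is √Σ(difference in proportion)², summed over the twenty descriptions. Calculate all 28 distances between different creams for each consumer. Then take Pearson's r between every two consumers' distances and average the results. Overall size drops out, because correlation ignores scale.

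A high mean indicates a shared pattern of resemblance among creams. One large gap between thin and thick creams can produce that alone, so recompute within each group. The approach has had little validation, which you can address by also asking consumers to rate differences directly.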